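When does a weak performer deserve another chance? In mass spectrometry, certain highly charged peptides give faint diagnostic fragments at the usual collision energy, probably because they shatter too easily. Roughly halving the energy can bring those fragments out.

In eggplant anther culture, a line that yields no embryos on the conventional medium may yield them readily on a different recipe, though the decisive ingredient is unknown. Both are underrated because a default meant for everyone lies far from their own optimum.

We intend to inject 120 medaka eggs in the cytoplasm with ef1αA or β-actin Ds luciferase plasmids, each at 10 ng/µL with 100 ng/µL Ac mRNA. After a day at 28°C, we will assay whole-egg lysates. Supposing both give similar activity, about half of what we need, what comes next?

The plasmids are our peptides or plant lines, and the needle's position is our default. It was chosen to reach the embryo, yet we harvest the entire egg. Equal readings could wrongly persuade us that both promoters have reached their limit.

Only ef1αA has much in reserve. For reasons still unproven, it yields about 3.5 times more after yolk injection, while β-actin yields slightly less. Keep the ef1αA mixture unchanged, since doubling the DNA adds deaths without adding activity, and deliver 2–4 nL into the yolk at the one-cell stage. Raise the batch to 150 eggs to cover losses, and homogenize them with their yolk at one day.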